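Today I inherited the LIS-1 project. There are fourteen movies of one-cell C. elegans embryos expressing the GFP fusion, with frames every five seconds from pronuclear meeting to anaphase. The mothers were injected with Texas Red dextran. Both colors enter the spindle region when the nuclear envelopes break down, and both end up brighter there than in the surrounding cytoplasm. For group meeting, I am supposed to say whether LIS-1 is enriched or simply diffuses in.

The red signal rises above the cytoplasm, which a passive baseline should not do here. Dextran accumulates in this region, so LIS-1 could track it perfectly and still be enriched. Dividing green by red might remove the whole effect. Ordering another size probably won't help, because the sizes accumulate at nearly the same time.

I need polyethylene glycol (PEG). I'll inject nonreactive rhodamine-PEG into gonads, guessing 40 kDa initially, and wait at least three hours. Its good behavior rests on little evidence, so I'll first confirm pronuclear exclusion and a final spindle-to-cytoplasm ratio near one, with free GFP in other embryos as a check. An overshoot means trying a different dye or polymer.

My inherited movies start too late for a baseline before pronuclear growth. I'll therefore use N = spindle mean/concurrent cytoplasmic mean throughout, masking centrosomes. In the new movies, I'll calculate E = N_LIS-1/N_PEG once PEG flattens. E should resemble N, and values above one would indicate enrichment, though not necessarily binding.

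For the meeting, I'll show the existing curves separately and call them provisional.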